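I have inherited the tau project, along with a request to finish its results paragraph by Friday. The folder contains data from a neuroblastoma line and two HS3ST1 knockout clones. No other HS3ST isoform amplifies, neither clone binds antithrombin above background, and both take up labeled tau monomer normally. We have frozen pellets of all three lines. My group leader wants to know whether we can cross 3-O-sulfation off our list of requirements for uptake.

My first impulse was to say yes, but that was wrong. I have a probe that sees a subset of motifs and an RNA assay that does not measure sugars. They could overlook the very same material, and the clones might retain most of their 3-O-sulfate. How commonly that happens is poorly established, so I should examine our pellets.

I need roughly four million cells from each line. After protease treatment, I will spike in a carbon-13 recovery standard, purify by anion exchange, and desalt. Labeled 3-O-sulfated oligosaccharides covering several motifs go in before heparin lyases I and II, and labeled disaccharides go in afterward. I will tag with 2-aminoacridone and request LC-MS/MS that includes tetrasaccharides, where many of these sites end up. Multiplying each native-to-standard area ratio by its spike amount will let me compare individual species and totals.

Friday's paragraph can say only that HS3ST1-dependent, antithrombin-binding sites are dispensable for tau uptake here. The broader requirement stays on our list. Meanwhile, I will use heparinase to see whether uptake needs heparan sulfate at all.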